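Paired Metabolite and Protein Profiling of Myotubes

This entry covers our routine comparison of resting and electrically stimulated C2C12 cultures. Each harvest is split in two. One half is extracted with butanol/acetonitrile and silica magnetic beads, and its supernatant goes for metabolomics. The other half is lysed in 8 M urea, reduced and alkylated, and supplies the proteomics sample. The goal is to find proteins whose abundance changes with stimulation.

1. Confirm that you have the urea lysate. Room-temperature overnight digestion loses identifications, despite few missed cleavages, when protein is solvent-aggregated on silica beads. That calls for rapid trypsin at 60 °C, but this protein is dissolved, so digest conventionally.
2. Dilute to 1 M urea, because concentrated urea impairs trypsin.
3. Add standard trypsin at 1:50 enzyme:protein and leave overnight at room temperature, which suffices for soluble protein.
4. Acidify and desalt to stop digestion and remove urea.
5. Review identifications and missed cleavages normally, since no beads are withholding protein.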